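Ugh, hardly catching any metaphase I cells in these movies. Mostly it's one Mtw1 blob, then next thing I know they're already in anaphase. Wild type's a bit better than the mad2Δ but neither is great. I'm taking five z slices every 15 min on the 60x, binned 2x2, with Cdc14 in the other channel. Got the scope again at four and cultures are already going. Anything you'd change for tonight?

Go to every 3 to 5 minutes tonight. Metaphase I lasts only a few tens of minutes and is shorter in mad2Δ, so at 15 minutes you'd get a frame or two at best, which fits your strain difference.

1. Drop the binning for Mtw1. With typical 6.5 µm camera pixels, you're at about 220 nm per pixel, which can blur closely spaced lobes into one blob. If unbinned is too dim, keep it binned, as the interval matters more.
2. Check that the stack covers the nucleus. Seven slices about 0.7 µm apart is a reasonable start. Look through individual slices too, because spindles pointing along z look like one spot in projection.
3. Pay for the extra frames with lower excitation, and take Cdc14 every second or third time point unless you need precise release timing. Cut positions until the loop fits the interval.

If you're calling anaphase by Cdc14, look past release in your mad2Δ movies. It often comes while Mtw1 is still one blob, so metaphase may be yet to come. Use sustained poleward separation of Mtw1 in both strains tonight, and check that against bulk Rec8-GFP loss in a companion strain later.

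At four, spend ten minutes on a spare field comparing binned and unbinned stacks. If two lobes appear only unbinned, resolution was part of the problem. If the cultures are still hours from dividing, delay the fast imaging to save light.

Leave one position per strain at 15 minutes as a light damage control. If the fast fields divide less or bleach, back off to 6 or 7 minutes next run.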